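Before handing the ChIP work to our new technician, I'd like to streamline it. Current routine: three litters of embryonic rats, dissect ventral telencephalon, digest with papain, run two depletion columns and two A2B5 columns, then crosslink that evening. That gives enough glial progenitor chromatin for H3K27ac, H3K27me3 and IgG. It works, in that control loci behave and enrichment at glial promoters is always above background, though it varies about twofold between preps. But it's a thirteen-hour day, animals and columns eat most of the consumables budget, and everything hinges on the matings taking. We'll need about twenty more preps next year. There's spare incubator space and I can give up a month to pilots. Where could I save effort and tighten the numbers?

I'd use the month to test expanding the progenitors and banking them. A few dissections could then supply the year, and each ChIP would start with a short harvest from a dish. It should also improve purity, because embryonic telencephalon contains A2B5-positive, PSA-NCAM-negative neurons that extra columns won't remove, but which adhere and survive poorly in progenitor culture. The catch is that culture and growth factors can shift both histone marks, so compare against fresh cells before committing.

- In week one, do your usual isolation, fix part as the reference and plate the rest at about 10,000 to 20,000 cells/cm² on fibronectin and laminin. Use serum-free DMEM/F12 with N2 and 10 ng/mL FGF2, leaving out PDGF-AA and B27, which support neurons. Check purity with A2B5 and the neuronal marker TuJ1 after each column, since the second of each pair may add little.
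- By week two, after about seven days and two passages with unattached cells discarded, freeze vials and fix cells. Aim for about 90% A2B5-positive cells, with few expressing GFAP or O4, and passage again if TuJ1-positive cells persist.
- In weeks three and four, compare fresh, expanded and thawed cells at your usual loci, ideally from two isolations. Losing neurons can itself raise H3K27ac at glial promoters, so differences needn't all be culture artefacts. Switch if control loci behave and the spread narrows.

Your twofold variation could come from changing neuron content, so record each prep's TuJ1-positive fraction. The other likely sources are cell number, fixation and shearing. Have the technician fix a set number of cells at matched passage in fresh 1% formaldehyde for exactly ten minutes, check for 200 to 500 bp fragments, and keep the chromatin amount and antibody lot constant. Include an aliquot of one large reference chromatin batch in every run, which tells you whether variation comes from the cells or the IP. Keep at least three independent banks, because repeat thaws aren't biological replicates.

If culture itself changes your loci, or your claims depend on the in vivo state, stay with fresh cells and move to CUT&RUN. It needs about 50,000 to 100,000 cells per antibody, so one litter should be ample, though you'll need a bridging comparison with your ChIP data. If neurons are plentiful, pilot light fixation and sorting for TuJ1-negative cells first.

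Either way, start snap-freezing washed, crosslinked pellets for storage at −80°C, so IPs can be batched independently of the matings.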